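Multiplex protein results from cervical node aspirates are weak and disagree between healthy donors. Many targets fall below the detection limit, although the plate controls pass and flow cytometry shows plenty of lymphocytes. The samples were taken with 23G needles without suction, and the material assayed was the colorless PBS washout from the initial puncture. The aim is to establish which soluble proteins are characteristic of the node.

**Likely cause:** The first pass may have recovered too little fluid. A needle carries microliters, which washing dilutes around a hundredfold. A second pass tends to give richer profiles that agree better between donors, even when it looks bloody. The first puncture might release tissue fluid, but that idea is untested.

**Remedy:** The most important change is the tube you assay.

1. Enter the same node twice without suction, using a fresh 23G needle each time.
2. Flush each needle with four 1 mL portions of ice-cold PBS, giving eight separate tubes.
3. Spin for five minutes at 400 g. Freeze each supernatant individually at −80°C, and pool the cells alone.
4. **Assay the first flush from the second needle.** Adding later flushes would dilute it. Log its color, but never exclude it just for being red.
5. Fill an identical needle with the donor's finger-prick blood, flush with 1 mL of PBS, and handle it the same way. A subset of donors will do on a tight budget. Serum at 1:100 offers an additional comparison.
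6. Apply one detection rule to every sample, and count proteins present in each aspirate but undetected in its control. Expect a sizable minority of a broad panel, with many differing between donors.
7. Examine the cells. Enriched follicular helper T cells with few monocytes, MAIT cells, and Vδ2 T cells argue against heavy blood contamination.

**Limits:** The evidence favoring pass two is slim and confined to healthy neck nodes. Check it by comparing both first flushes for the count in step 6, overall abundance, and correlation between donors. Repeat that check for suction, other gauges, other sites, or diseased nodes. The value of further passes is unknown.

Proteins missing from diluted blood need not be secreted locally, since they could arrive in lymph or escape from damaged cells. Linking them to a drained organ requires a comparison node from elsewhere.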